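Are the cells you harvest representative of those you treated? After gene editors are delivered with polyethylenimine, the edited fraction can dwindle although the edit is harmless. Edited cells probably absorbed the most toxic reagent, and their neighbours overtake them.

Likewise, slow-growing mycobacteria tolerate losing their ESX-5 secretion system only if their outer membrane is leaky. Isolating mutants therefore yields cells with unrelated envelope defects. In both cases, growth decides who gets measured.

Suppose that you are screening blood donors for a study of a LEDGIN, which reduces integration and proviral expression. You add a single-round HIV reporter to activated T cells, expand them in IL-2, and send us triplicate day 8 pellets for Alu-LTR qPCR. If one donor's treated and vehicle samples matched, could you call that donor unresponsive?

You could not tell, because eight days of division lets unhindered cells displace hindered ones. Reporter-expressing T cells, like heavily transfected cells, appear to be outgrown. Silent proviruses persist, rather as leakiness lets the bacterial mutants survive. Vehicle counts can thus drop to meet or pass below treated counts, and you might exclude a responsive donor.

Our assay cannot undo this in a late pellet. Please send one from around day 3 and another from the same culture around day 7. We will normalize Alu-LTR copies to a single-copy gene and judge response from the first. A steeper subsequent fall in vehicle than in treated cells would point to selection.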